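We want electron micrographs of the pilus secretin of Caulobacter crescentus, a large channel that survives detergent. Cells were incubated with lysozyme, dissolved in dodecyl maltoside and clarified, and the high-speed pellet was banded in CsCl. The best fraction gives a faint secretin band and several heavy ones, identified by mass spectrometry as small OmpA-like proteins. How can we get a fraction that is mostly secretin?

Most people would add another gradient. But small proteins pellet with a megadalton channel only as parts of something large. These bind peptidoglycan, which lysozyme reaches poorly in intact cells, so surviving wall fragments probably tether them into particles that would band with the channel again. Cutting that tether should leave them too small to pellet.

Therefore, lyse with detergent first, clarify and pellet at 140,000 × g. Resuspend in detergent buffer containing 0.5 mg/mL lysozyme and 5 mM EDTA, incubate for 15 minutes at 37 °C, and pellet again. Evidence is limited, so compare both orders on a split sample.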